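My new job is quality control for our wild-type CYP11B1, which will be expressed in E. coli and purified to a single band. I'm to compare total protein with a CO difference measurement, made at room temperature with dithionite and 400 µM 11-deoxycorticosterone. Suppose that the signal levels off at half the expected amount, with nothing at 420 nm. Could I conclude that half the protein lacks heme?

I would be inferring that something is absent because it didn't respond, when responding takes more than being there. That kind of test lumps true negatives together with positives that stall along the way. It reminds me of calling a bacterium a non-host because a phage makes no plaques on it. Plaques need round after round of spread through agar, and some of those phages prove to multiply in broth.

In my cuvette, having heme is not enough, because the iron must be reduced before CO binds. Empty protein and intact ferric protein would both be silent, and neither would give a 420 nm peak. I could condemn a sound batch and spend weeks on heme supplements.

So I couldn't conclude that. Saturating steroid does not get CYP11B1 fully reduced by dithionite, and this CO figure would be only a lower bound. I'll run the assay with 5 mM Cymal-5 replacing the steroid, saving absolute spectra after each addition to see whether the 392 nm peak gives way entirely to one near 448 nm. I'll also read an unreduced, steroid-saturated aliquot, using ε393 = 96 mM⁻¹ cm⁻¹. If reduction is still incomplete, that is the value I'll compare with total protein.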